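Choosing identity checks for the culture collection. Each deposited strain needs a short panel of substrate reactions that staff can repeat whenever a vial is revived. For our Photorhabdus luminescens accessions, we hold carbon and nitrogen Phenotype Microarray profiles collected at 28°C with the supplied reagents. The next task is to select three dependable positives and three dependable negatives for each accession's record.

1. Treat the stored negatives as provisional. Biolog's IF-0a fluid has been described as inhibiting Photorhabdus, so a panel drawn from those profiles might later reject authentic cultures.
2. Change the fluid before adjusting nutrients, since feeding cells does not remove an inhibitor. Prepare sterile, ammonium-free M9 at pH 6.8 from 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂. Include 1× Dye Mix A.
3. Supplement nitrogen tests with 20 mM D-mannose for carbon. Supplement carbon tests with 0.05% w/v Casamino Acids, as the strains studied needed organic nitrogen. Larger amounts can color the blank.
4. Check each accession in M9 and IF-0a, with both supplements and everything else equal, because few strains have been examined.
5. Reprofile in triplicate for 48 hours at 28°C. For consistent density, use 100 µL per well of an 85% transmittance suspension diluted hundredfold.
6. Select positives that always exceed the blank and negatives that always track it, and record the fluid so that future checks match.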